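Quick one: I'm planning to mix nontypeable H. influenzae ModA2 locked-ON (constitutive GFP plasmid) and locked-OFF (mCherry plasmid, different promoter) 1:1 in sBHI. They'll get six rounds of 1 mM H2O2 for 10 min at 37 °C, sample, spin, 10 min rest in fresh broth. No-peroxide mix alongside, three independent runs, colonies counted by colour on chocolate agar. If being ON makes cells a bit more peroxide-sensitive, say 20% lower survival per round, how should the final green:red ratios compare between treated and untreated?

The disadvantage compounds, so each round multiplies green:red by 0.8, and six rounds give about 0.26. The locked variants can't switch, and ten-minute rests allow little regrowth. Your untreated mix accounts for ordinary differences in plasmid burden, pelleting and plating.

I did wonder whether the labels could affect peroxide survival, which that control wouldn't reveal. But cancelling your effect would take a 25% survival advantage for the GFP construct in every round. Neither protein is a meaningful peroxide scavenger beside the cell's catalase, and chromophore maturation releases only about one peroxide per protein, which is trivial against a 1 mM challenge. Different promoters may give different expression loads, but there's little reason to expect a peroxide-specific effect approaching that size.

So expect the untreated mix to stay near 1:1 while the treated ratio falls through roughly 0.80, 0.64, 0.51, 0.41 and 0.33 to 0.26. That leaves about one green colony per four red, roughly fourfold below untreated.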